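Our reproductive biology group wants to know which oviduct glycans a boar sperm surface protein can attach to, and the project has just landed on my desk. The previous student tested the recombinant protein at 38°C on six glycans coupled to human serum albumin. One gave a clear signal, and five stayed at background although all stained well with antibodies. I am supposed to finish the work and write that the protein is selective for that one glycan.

Selectivity rests on the five blanks, and each has been seen in only one presentation. The antibodies found their sugars, but a sperm protein may need another spacer, density or underlying chain. For now those five are unresolved.

My priority is to get all six on polyacrylamide as well, with precursor chains where available. Both forms and both bare carriers go on the plate at about 10 µg/ml. After checking the coating, I will titrate at 38°C and at 4°C, where weak binding may emerge, subtract matching blanks and rank within each carrier. Hits must be inhibited by soluble conjugate, starting around 400 µg/ml, and unaffected by a non-binding one.

I also want glycosyltransferase-transfected cells beside empty-vector cells, although their mixed glycans can only corroborate an assignment.

If the carriers disagree, I will show both results and call the binding presentation-dependent. I will report a negative only if all four conditions fail, the controls work and the cells do not contradict it. Evidence on how often carriers disagree is thin, so the original claim may yet survive.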